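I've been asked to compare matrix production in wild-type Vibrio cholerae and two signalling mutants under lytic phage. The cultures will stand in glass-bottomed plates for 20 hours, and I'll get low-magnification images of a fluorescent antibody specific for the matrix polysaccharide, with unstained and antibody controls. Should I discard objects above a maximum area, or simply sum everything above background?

I'd be adding up patches in a mixed culture, which makes me pause. Whenever appearance alone decides what counts, unrelated things of similar shape swell the total. Round holes in bone grafts get called fat cells, for instance, when some contain no fat and are probably leftover gel.

The equivalent here would be the large clumps that matrix-deficient strains form after phage lysis. In brightfield they look dark, pass as biofilm and hide the mutant's defect.

But that mistake needs a signal that any heap of cells can give. Mine comes from an antibody to the polysaccharide, so a clump without matrix adds nothing above background, however big it grows. An area limit could only throw away real matrix. I'll take the second way: set background from the staining controls, fix one threshold, and sum the fluorescence above it in every well.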